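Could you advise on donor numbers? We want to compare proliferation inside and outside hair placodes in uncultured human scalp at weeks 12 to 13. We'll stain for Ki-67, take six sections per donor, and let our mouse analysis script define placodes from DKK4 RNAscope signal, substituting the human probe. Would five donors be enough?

Your sample size depends on how many placodes the script finds, and its definition comes from a different species. A gene can be a dependable identifier in one animal and nearly silent in the equivalent cells of another. Your script would then file placode cells under ordinary epidermis, however many donors you collected.

Expect exactly that with DKK4. The human data are sparse and the difference unexplained, but uncultured fetal placodes stain at background, even with other WNT targets active or a positive RT-PCR.

Define placodes by EDAR, FGF20 or SHH. Should you also want to report the DKK4 blank, reserve live skin to test the probe: about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2 should raise signal well above the weak vehicle level. Then pilot the new placode definition, and set donor numbers from how much the proliferation difference varies between donors.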